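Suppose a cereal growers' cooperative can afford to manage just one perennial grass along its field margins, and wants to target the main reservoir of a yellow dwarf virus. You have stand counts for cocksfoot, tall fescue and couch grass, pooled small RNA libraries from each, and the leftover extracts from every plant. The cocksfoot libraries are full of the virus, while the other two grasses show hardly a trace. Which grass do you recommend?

Before you rank anything, put every pool through RT-PCR, fescue and couch included, and then test each plant from the pools that come up positive. That is the step that could reverse your advice.

Why spend reagents on grasses that look clean? Because reads reflect both how much virus a plant holds and how vigorously it chops up viral RNA. A grass can be infected throughout and leave almost nothing in a deep library. You cannot borrow the cocksfoot signal to work out what one infected fescue would have looked like. Weak silencing in long-standing infections might be responsible for such misses, although that is unproven.

So match your primers to the assembled virus, run positive and negative controls, sequence the products and re-extract the surprises. For each grass and site, divide positive plants by plants tested and attach a binomial interval. Multiply by the stand counts to estimate how many infected plants each species contributes. Don't substitute yellowing, because symptoms count infections poorly. Now you can compare candidate reservoirs, remembering that spread into the crop also depends on aphids.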